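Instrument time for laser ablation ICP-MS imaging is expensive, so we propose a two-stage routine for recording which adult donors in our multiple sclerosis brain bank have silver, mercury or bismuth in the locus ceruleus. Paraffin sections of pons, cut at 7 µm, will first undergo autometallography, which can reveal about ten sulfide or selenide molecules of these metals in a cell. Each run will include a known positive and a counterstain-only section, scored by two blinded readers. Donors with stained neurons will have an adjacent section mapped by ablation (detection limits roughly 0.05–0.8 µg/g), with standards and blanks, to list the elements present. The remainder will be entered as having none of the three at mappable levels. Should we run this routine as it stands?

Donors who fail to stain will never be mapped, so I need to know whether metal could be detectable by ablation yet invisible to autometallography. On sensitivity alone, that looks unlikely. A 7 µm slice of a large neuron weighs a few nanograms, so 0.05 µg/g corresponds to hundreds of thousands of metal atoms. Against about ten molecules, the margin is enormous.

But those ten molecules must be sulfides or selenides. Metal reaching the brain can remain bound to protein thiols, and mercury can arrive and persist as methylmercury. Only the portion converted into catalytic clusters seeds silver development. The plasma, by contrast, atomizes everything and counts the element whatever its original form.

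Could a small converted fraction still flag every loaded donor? It could only if accessible clusters formed in the scored neurons of every such donor, and nothing stated guarantees that for any of the three metals. The known positive shows that reactive deposits develop, while the counterstain and blinded readers help distinguish grains from pigment. None of them reveals unreactive metal, and unstained donors never reach the instrument that would.

I cannot calculate how often this matters, or for which element. That has had to be measured experimentally: in the adult locus ceruleus, something like half of unstained donors can have mappable metal, most often silver. The evidence for that rate is thin, and chemical form is the likely explanation rather than a proven one. Even so, I should plan for misses to be common.

I would not run the routine as it stands. I would map an adjacent section from unstained donors too, beginning with a random sample scored without knowledge of the staining, to learn the miss rate in this bank and budget the remaining instrument time. Until a donor has been ablated, the entry should read “autometallography negative; elemental content not measured.”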